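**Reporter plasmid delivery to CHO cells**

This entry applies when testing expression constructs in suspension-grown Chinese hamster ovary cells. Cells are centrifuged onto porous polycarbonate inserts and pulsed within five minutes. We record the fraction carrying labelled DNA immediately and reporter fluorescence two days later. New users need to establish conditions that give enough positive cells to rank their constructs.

The usual approach is to take stock inserts and adjust the voltage, which assumes that spinning seals cells onto any material. Sealing probably needs fast adhesion, and bare, PVP-treated or fibronectin-treated polycarbonate can all deliver poorly this soon.

1. Coat inserts (200 nm pores, about 0.6% porosity) with about 12 nm of alumina by atomic layer deposition at 90 °C, because this surface can greatly increase uptake.
2. Test stock inserts beside them at the same five-minute delay, because the benefit is known from INS-1 cells and needs confirming in CHO.
3. Spin 2,700 cells/mm² at 200g for one minute to bring cells to the pores.
4. Pulse over 0.2 mg/ml labelled plasmid in water, starting with two 40-second trains (28 V, 200 µs, 40 Hz, 0.5 mm gap). Hold these fixed to isolate the surface effect.
5. Read the label promptly. If it is low, look for clumping before adding voltage, since clumps suggest weak attachment.
6. Reseed known numbers and count at 48 hours against untreated and DNA-free pulsed controls, because staining misses lost cells.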